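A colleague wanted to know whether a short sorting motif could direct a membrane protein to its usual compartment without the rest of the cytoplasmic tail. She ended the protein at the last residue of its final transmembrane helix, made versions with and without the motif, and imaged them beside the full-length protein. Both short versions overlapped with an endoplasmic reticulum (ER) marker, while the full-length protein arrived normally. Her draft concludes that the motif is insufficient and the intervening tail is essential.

Cutting at the helix boundary is customary, but it often removes the adjacent lysines or arginines that help seat the helix in the membrane. A poorly seated protein can stay in the ER even with a working motif. The full-length control restores everything together, so it cannot identify what was missing.

She should check whether her cut removed the first basic residue. If so, she needs two more constructs: the truncation with that residue restored, and the truncation with both residue and motif. ER exit may require both, and rescue only by the combination suggests that the junction was masking the motif. A neutral residue in the same position will help separate charge from spacing. To claim specific targeting, she must also show better delivery than an untargeted membrane protein achieves.

This precaution rests on partial rescue in one receptor, but it is cheap to test. Meanwhile, her draft should call sufficiency unresolved and name the missing residue as a possible cause of retention.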